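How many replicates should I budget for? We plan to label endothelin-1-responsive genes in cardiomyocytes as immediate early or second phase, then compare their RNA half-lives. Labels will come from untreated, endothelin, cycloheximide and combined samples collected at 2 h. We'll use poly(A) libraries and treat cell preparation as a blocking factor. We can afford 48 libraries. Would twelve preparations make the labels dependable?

Best answer. Before counting replicates, notice that every one observes the same late moment. Repetition reduces noise, but cannot retrieve a difference that has already evened out. Someone rearing insect larvae could measure any number of feed boxes at harvest and never learn that one diet overheated days earlier.

Your equivalent of that hot spell is early inhibition by cycloheximide. Some transcripts lose 20–80% of their induction at 1 h and look normal by 2 h, probably because the drug also stimulates stress kinases and prevents feedback repression. Twelve preparations would confidently place these probable second phase genes in your immediate early group, blurring any difference in half-life.

Resistance at 2 h cannot establish that label, even with tight replicates and little response to the drug alone. Spend the libraries on time as well. Pilot the stimulus at 0.5, 1, 2 and 4 h by qPCR on representative genes, which uses no libraries, to locate first rises. If those fall within 2 h, a reasonable allocation is four preparations, four conditions and harvests at 0.5, 1 and 2 h. Label genes immediate early when inhibition stays below 20% from onset, and probable second phase when it is 20–80% early, whatever happens afterwards.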